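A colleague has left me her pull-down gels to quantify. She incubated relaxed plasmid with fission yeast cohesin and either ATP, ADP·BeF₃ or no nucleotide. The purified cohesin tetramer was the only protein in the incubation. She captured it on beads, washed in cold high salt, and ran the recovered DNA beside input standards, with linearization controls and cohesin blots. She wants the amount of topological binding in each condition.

Blocked hydrolysis makes me think of the gripping intermediate, which passes for loaded cohesin in cold washes and digests, and calls for an hour in high salt at 32°C. But that enclosure forms between the loader and Smc3. These reactions contained no loader, so it cannot have formed, and I have no reason to repeat them with warming.

I'll quantify the gels as usual, dividing recovered circular DNA by input and comparing with the no-nucleotide lane. I'll check the blots for even capture and confirm that linearization released the DNA.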